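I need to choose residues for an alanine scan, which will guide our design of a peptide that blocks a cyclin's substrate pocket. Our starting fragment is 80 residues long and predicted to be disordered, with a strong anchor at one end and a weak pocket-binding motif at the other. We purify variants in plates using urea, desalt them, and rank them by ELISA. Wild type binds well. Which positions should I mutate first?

Most people would scan the weak motif and rank the ELISA signals, but essential residues could then look dispensable. Urea may disrupt structure that positions this motif, even after desalting, while the anchor keeps the signal high.

First purify wild type and a weak-motif deletion cold, without denaturant. Confirm that only wild type efficiently displaces a pocket-specific fluorescent probe. Then scan the weak motif and its flanks using native preparations, ranking them by competition constant. This risk is not established for every fragment, so keep the urea workflow if its wild type competes like the native one.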